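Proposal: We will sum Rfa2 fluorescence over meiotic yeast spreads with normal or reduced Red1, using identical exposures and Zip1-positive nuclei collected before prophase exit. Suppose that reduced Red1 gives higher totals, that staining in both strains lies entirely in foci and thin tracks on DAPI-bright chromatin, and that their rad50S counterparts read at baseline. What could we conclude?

Review: Low-Red1 cells might escape prophase, but your sampling already deals with that. A subtler issue is equating a total with one ingredient, which inflates the estimate whenever something else contributes. Mouse telomeres, for example, read too long on gels because the measured fragments include neighbouring DNA.

In yeast spreads, the extra material would be large RPA clumps in DAPI-poor regions. These arise without resection and grow commoner as Red1 falls, so they can mimic increased resection. Under your supposition, however, all staining is in chromosomal foci and tracks, and the non-resecting rad50S controls are blank. There are no clumps to exclude.

Use the background-subtracted totals as proposed, and conclude that reduced-Red1 nuclei carry more RPA-coated resected DNA.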